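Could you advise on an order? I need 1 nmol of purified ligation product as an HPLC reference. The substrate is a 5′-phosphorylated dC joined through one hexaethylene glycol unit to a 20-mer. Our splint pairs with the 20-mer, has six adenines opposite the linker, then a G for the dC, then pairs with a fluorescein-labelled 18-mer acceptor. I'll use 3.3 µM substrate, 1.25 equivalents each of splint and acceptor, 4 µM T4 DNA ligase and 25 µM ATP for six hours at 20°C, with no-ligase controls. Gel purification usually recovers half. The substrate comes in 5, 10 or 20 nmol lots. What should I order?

With half lost on the gel, you need 2 nmol ligated, which means 40% conversion from the 5 nmol lot, 20% from the 10, or 10% from the 20, before allowing for controls. An ordinary nick would clear all three easily, so the question is how far your junction falls short of one.

Enzyme supply should be adequate, since ligase slightly exceeds substrate, and 25 µM ATP provides several times what complete joining needs. Annealing is also unlikely to limit you, because the 18-mer and 20-mer should stay paired at 20°C and the modest splint excess will strand only a minority in incomplete complexes.

The donor side is more troubling. T4 ligase normally grips duplex on both sides of a nick, and here it gets one base pair followed by a flexible glycol chain facing unpaired adenines. Hexaethylene glycol spans only about three nucleotides of backbone when stretched and prefers to coil. Six adenines, which tend to stack, must therefore bend or loop out for the dC to reach its G. I would expect slow joining with that geometry.

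Six hours may not make up for it. The ligase can adenylate the dC, let go before sealing, and then recharge itself with ATP, after which it cannot finish that intermediate. Your low ATP reduces this risk, but adenylated substrate could still accumulate while the product levels off. It would carry no fluorescein, and the no-ligase controls would not reveal it.

Order the 20 nmol lot. I cannot predict the conversion closely, but I think less than 20% is plausible enough to make either smaller lot a poor gamble, and even 10% is not assured. Before committing the bulk, run about 50 pmol with your splint and another 50 pmol with one carrying just two thymidines opposite the linker, which leaves the product unchanged. Scale up the better reaction according to its measured six-hour yield.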